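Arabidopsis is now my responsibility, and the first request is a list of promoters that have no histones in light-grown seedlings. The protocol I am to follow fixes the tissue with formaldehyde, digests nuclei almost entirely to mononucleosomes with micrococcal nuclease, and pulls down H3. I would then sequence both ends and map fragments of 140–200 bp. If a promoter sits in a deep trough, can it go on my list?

A trough is not enough. In cross-linked budding yeast and fly S2 cells, many such troughs yield short, histone-associated fragments after light digestion. If seedlings do likewise, my digest and size filter would put false entries on the list. I will add a very light digest with at least tenfold less nuclease, pull down H3, retain small DNA and sequence deeply. Then I will normalize fragments under 140 bp to their own total and plot them around transcription starts. Any promoter with a peak gets reported as histone-associated and stays off my list.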